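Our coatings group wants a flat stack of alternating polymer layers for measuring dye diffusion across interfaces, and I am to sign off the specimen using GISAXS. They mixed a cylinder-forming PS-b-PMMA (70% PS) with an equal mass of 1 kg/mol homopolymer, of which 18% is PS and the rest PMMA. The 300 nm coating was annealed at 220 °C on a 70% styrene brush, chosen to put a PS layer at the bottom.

My first check is composition: 0.5 × 0.70 + 0.5 × 0.18 gives 0.44 PS, so lamellae are reasonable. Their direction worries me more. Neat lamellae should lie flat on so styrene-rich a brush, but half this coating consists of tiny chains that probably seek the substrate. Most are PMMA, and a continuous PS floor would block them. Vertical lamellae give both kinds a place there. I therefore expect mostly upright sheets, possibly spanning all 300 nm, and the dye could travel down them without crossing an interface.

I will ask for lightly blended companion films so that I can follow the primary peak q* up to this loading. In-plane peaks at whole-number multiples of q*, with no ring, would indicate upright sheets. A ring would reveal randomly oriented material. Flat layers can scatter behind the beamstop, so I also need microscopy of a cut edge.

The explanation is unproven and the evidence covers few conditions. I will approve the specimen only if that edge shows flat layers, and any substitute brush must be checked with this same mixture.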